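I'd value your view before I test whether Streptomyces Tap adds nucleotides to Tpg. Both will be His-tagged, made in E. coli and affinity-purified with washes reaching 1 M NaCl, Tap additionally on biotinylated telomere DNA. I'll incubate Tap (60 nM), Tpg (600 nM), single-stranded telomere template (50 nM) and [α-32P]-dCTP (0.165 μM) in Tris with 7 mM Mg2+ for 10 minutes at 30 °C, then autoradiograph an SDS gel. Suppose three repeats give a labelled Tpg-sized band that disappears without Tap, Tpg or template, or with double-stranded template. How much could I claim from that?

What stands out is that the acceptor is a protein. With E. coli preparations and such a sensitive label, I'd wonder about traces of DNA polymerase I, but it extends a nucleic acid 3′ hydroxyl and cannot start on an amino acid side chain. It could label a folded-back template, yet that product shouldn't need both Tap and Tpg. The 1 M washes should also strip away most polymerase held through DNA. To explain your band, it would have to survive purification and perform priming chemistry it doesn't normally do, so I'd set it aside.

You could claim that Tap promotes SDS-stable, evidently covalent attachment of dCMP to Tpg, that the reaction needs single-stranded telomere DNA, and that no other Streptomyces protein is required. The natural reading is that Tap is the enzyme and Tpg its protein primer, and I'd present it that way. Since you supply only dCTP, describe this as the initiation step in vitro, with the number of residues added left unspecified.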